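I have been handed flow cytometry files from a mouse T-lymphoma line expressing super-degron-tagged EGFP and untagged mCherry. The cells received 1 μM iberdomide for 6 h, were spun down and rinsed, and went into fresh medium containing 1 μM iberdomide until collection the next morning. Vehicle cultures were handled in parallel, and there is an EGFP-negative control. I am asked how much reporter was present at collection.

The dose makes me stop for a moment. When mouse cells are moved from 100 nM or more into drug-free medium, the reporter tends to climb at 3 h and sink again by 6 h, and washing twice does not rescue it. If I needed the protein back, I would want about 10 nM, which degrades it nearly as fast and permits a lasting partial return.

But the fresh medium here contained the same concentration of drug. The rinse was just part of feeding, exposure continued until collection, and nobody is asking about recovery. This is an ordinary depletion endpoint, and 1 μM is fine for it.

I will gate on mCherry-positive cells and take the geometric mean of each channel. Then I will subtract the EGFP-negative background from the green value, divide by mCherry, and divide that ratio by the one from the vehicle cultures. I will report the result as the fraction remaining under continuous treatment. I see no reason to request more doses or time points.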